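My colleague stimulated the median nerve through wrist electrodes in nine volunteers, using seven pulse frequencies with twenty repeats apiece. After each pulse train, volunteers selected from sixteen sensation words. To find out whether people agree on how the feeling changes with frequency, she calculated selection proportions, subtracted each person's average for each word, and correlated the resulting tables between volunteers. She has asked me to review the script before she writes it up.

The script could badly understate agreement, because it requires volunteers to express a change through the same words. Imagine two people whose sensation shifts at the same frequency, one from "knocking" to "vibrating" and the other from "twitching" to "prickling." They get no credit for that shared transition. The subtraction removes overall fondness for a word, but cannot move a change into another column.

She should keep her statistic as a description of shared vocabulary and add a comparison of distances. After dropping trials with no sensation, she should reduce each volunteer's centered, unstandardized proportions to the principal components explaining 95% of the variance. The Euclidean distances among the seven frequencies then supply 21 unique values per person. The mean Pearson correlation of those values across volunteer pairs answers her question, and jackknifing volunteers gives its confidence interval.

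I would also inspect the matrices for a single low-versus-high split and recalculate within each side where enough frequencies remain. Even strong agreement would show only that people find the same frequencies relatively similar.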